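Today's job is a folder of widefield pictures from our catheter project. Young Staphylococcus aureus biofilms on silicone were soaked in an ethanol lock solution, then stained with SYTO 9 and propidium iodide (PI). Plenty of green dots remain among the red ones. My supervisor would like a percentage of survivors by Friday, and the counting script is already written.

Those green dots are my uncertainty. PI doesn't dislodge SYTO 9 from a cell's perimeter, so a damaged cell with apparently no nucleic acids left becomes a PI-negative ring, indistinguishable here from a live cell. On Friday I'll present green as a survival ceiling and red as a damage floor, assuming little extracellular PI staining.

Then I'll book structured illumination imaging, move any hollow green cells into the damaged count, and plate for colonies. Other labs don't consistently see rings, so I'll check our treated cells alongside untreated and killed ones.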